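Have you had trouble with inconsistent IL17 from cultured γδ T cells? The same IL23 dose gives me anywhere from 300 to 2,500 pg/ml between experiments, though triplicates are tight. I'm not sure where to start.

I would start with what else the cells see alongside IL23. It is a fairly weak stimulus alone but synergizes strongly with IL1β, so small background differences can produce this much variation. Tight triplicates point to differences between cultures or runs.

These are the causes I would consider, likeliest first:

1. Cytokine carryover or priming may vary. Leftover maintenance cytokines and IL1β from contaminating myeloid cells both alter the response. Harvest at a fixed time after feeding, wash twice, rest for about four hours, and replate in fresh medium at a fixed density, such as 50,000 viable cells per well.

2. The proportion of cells capable of making IL17 may vary. Use the same culture day and match the tissue source, age and sex. Check the subset by flow, since total γδ purity can hide large shifts. In mice, look for CD27-negative, CD44-high cells or RORγt. In humans, producers are rare and strongly donor dependent.

3. The reagents or readout may be drifting. Use single-use IL23 aliquots with carrier protein, one serum lot and a fixed collection time.

If you have saved supernatants, first rerun high and low experiments on one ELISA plate. If the gap disappears, the problem is detection.

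Otherwise, split one culture into unwashed cells and washed, rested cells. Give each medium alone, IL23, IL1β or both, starting with 10 ng/ml IL23 and 1 ng/ml IL1β, and collect at 24 hours. In parallel wells, stain for intracellular IL17 after four hours of PMA/ionomycin with brefeldin A. Repeat this with two more preparations.

If washing or fixed IL1β brings the experiments together, background signals were responsible, and you can adopt that condition. If output follows the percentage of IL17-positive cells, composition is the issue, so sort the subset or normalize to its frequency.

Should variation persist, include a frozen reference batch in each run and compare treatments within experiments, treating each preparation as one biological replicate.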